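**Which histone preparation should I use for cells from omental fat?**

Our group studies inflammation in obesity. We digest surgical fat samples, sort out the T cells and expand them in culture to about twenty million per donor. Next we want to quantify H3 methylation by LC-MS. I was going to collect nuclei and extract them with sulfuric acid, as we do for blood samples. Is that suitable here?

Go ahead and isolate nuclei as planned. That step becomes a liability with mature adipocytes, which are nearly all fat and can give poor, inconsistent nuclear yields. For those, you would homogenize intact cells in 0.33 M sulfuric acid and skim the oil later. Your samples are cultured T cells, which carry no giant lipid droplet, whatever tissue they came from. Their nuclei sediment well, and collecting them removes unwanted cytoplasmic protein. Lyse gently in the cold, spin down the nuclei and acid-extract just as you do for blood lymphocytes.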